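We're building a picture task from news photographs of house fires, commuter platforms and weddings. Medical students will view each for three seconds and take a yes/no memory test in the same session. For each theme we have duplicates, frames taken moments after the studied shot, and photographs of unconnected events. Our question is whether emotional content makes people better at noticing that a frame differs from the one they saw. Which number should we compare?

Change the answers first. Saying "no" to a later frame can reflect either spotting the difference or never recalling the studied shot.

Let students choose "old," "similar" or "new," telling everyone that "similar" means resembling a studied photograph without being identical. For each student and theme, compute P(similar | later frame) − P(similar | unconnected photograph), then compare themes with a repeated-measures test.

Give no discrimination credit for "new." A score built on that answer includes retrieval failures and could put platforms first even when the similar-based score puts them last.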